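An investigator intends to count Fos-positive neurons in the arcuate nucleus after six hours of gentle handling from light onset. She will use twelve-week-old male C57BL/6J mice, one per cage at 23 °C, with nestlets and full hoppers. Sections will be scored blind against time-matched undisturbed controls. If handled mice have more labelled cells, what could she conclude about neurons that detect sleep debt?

Model answer: She is using a general marker of activation after a manipulation with several consequences. Such a marker shows that cells responded without identifying what they responded to, so every accompanying change remains an explanation until it is produced separately.

The arcuate nucleus senses energy status, and full hoppers don't keep that constant. Prolonged waking can cost these mice about 5% of their body weight. Hunger-activated cells might then swell the count and be mislabelled as sleep-debt detectors, although this contribution hasn't been tested. She could conclude only that the protocol activates arcuate neurons.

To go further, she must separate lost sleep from energy balance. Not every laboratory sees the same pattern, as feeding may stay flat or more than double, so she should first measure her own animals' intake and their weight change from two time-matched baselines. Given extra eating, she should match intake or deny both groups food, and still look for weight loss. Given weight loss, pair-feeding is inadequate, since a sleeper spends less of the same ration. She should add mice left to sleep without chow for those six hours, checking their sleep and that their loss is similar. Corticosterone should be measured too, as handling stress remains uncontrolled. Labelling reproduced by fasting may be metabolic, whereas labelling beyond both control groups is a candidate response to sleep loss.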